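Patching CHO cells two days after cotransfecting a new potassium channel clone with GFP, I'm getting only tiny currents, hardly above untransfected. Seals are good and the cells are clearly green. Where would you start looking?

My first suspicion is that too little channel is reaching the surface, since green cells only prove that the GFP plasmid expresses. Sequence the whole channel plasmid, checking the promoter, Kozak sequence and reading frame. Then try a channel to GFP ratio of 5:1 to 10:1, with 1 to 2 µg total per 35 mm dish, alongside a known potassium channel to test your solutions and protocol.

Next, consider whether you're giving it what it needs to open. For a voltage-gated channel, prepulse to -100 mV for a second or two, step as far as +60 mV and inspect the tails. Depending on the family, you may need internal calcium, a ligand, or hyperpolarization in high external potassium. Turn off leak subtraction, which can erase a constitutive current. If current fades after break-in, add MgATP or use perforated patch.

The third possibility is ER retention or a missing subunit. Some channels, including Kv6 and Kv9, are silent without a Kv2 partner, so check the closest relatives. A day at 28 to 30 °C can also help trafficking.

If currents stay small, blot and stain a tagged version. No protein points to the construct, an ER pattern to trafficking, and surface staining to gating. If protein is scarce despite a correct sequence, try a vector with a different 5′ untranslated region, since a backbone that suits one coding sequence can express another poorly. HEK293 cells or Xenopus oocytes are good fallbacks.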